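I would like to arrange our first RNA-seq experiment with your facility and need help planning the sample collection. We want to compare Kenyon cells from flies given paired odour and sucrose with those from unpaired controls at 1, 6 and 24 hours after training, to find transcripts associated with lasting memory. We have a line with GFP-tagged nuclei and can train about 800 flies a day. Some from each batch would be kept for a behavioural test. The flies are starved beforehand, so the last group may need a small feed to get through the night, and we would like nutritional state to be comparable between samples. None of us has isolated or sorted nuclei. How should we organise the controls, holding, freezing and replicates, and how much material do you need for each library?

I suggest four independent replicates of both conditions at each time, giving 24 bulk nuclear libraries, after a pilot. Avoid sucrose for the overnight feed, because meeting the reward again without odour can weaken the memory you want to profile.

1. Give unpaired controls identical odour, sucrose and handling, separating the stimuli by at least ten minutes. Confirm that they show no learned preference, and balance sex, age and odour identity.

2. Hold flies on 1% agar, and first try shortening starvation to about 16 hours so that no feed is needed. Otherwise, give both 24-hour groups a brief meal of ordinary food, after checking that memory survives it. Hunger and circadian phase will still vary across times, so compare paired with unpaired within each time.

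3. Make each training day one complete replicate. Six samples of 60 flies leave about 440 for losses and 24-hour behaviour, including reciprocal odour groups held identically. Collect on six days to provide two spare sets.

4. Snap-freeze untested flies in liquid nitrogen without anaesthesia and store them at minus 80°C. Vortex and sieve off the heads while frozen, using prechilled equipment.

5. Arrange a practice isolation and sort with us. The usual method is gentle Dounce homogenisation in cold buffer with RNase inhibitor, filtering, and sorting single DAPI-positive, GFP-positive nuclei into lysis buffer. Bring GFP-negative flies for gating. Bead capture is an alternative if your tag faces outwards on the nuclear envelope.

6. Aim provisionally for 5,000 to 10,000 nuclei per library. A head contains roughly 4,000 to 5,000 Kenyon cells, so 60 allows for substantial losses. Plan on low-input libraries with about 30 million reads each, counting intronic reads. Judge quality from the cDNA, since RNA integrity scores mislead for nuclei, and process each replicate together.

Please send us the genotype before the pilot, as soluble nuclear GFP can leak out after freezing and may require fresh preparations.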